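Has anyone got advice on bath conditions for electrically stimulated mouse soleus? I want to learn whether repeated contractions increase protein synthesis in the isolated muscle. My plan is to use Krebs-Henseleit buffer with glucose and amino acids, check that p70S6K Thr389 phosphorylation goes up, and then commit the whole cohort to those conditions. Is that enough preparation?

No, you need to check synthesis itself. In passively stretched mouse extensor digitorum longus, supplemented buffer supports a phosphorylation response with no detectable synthesis response, while high-glucose DMEM supports both. Whether contracting soleus behaves that way is an open question. In several mice, stimulate one soleus, rest the other, and measure ³H-phenylalanine incorporation. Run pairs in each medium, with equal total phenylalanine and tracer. If neither responds, check stimulation, viability, labeling and sample size. Keep the buffer if incorporation clearly rises in it, and switch to DMEM if it rises only there.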